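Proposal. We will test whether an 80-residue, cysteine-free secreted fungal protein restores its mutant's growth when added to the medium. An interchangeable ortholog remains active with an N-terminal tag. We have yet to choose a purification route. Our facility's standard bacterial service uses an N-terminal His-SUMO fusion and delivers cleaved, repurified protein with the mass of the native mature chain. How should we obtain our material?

Review. Bacterial expression usually raises worries about disulfides, but this protein has no cysteines. I paused instead over attaching something large to a small protein when only its relative is known to cope. Attachments can alter contacts, as when a self-pairing tag restores inactive Parkin's accumulation on mitochondria, probably by bringing extra molecules along. Indeed, a tag that spares one small secreted ortholog can inactivate another despite correct delivery.

For a tag to interfere in your assay, however, it must be present. The service removes it and verifies the native mass, so the fungus will encounter no added residues. Use the standard service and run the growth test with your ordinary buffer control. No alternative tags or placements are needed.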